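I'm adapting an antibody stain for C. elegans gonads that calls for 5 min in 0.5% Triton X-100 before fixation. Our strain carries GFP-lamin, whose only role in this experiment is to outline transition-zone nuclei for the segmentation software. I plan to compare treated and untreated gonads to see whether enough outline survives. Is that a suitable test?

Yes, go ahead. Extraction can mislead when it is used to declare lamina loosening normal, because some partial phosphorylation mutants extract well yet lack the usual meiotic fall in rim-to-interior lamin ratio. You only need to know whether Triton removes your marker, and your comparison measures exactly that.

Fix both sets alike, image them with identical settings, and try segmenting the transition zone, where you should expect lamin loss. If the software still finds the outlines, keep the protocol. Otherwise, fix before permeabilizing or use another nuclear marker.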